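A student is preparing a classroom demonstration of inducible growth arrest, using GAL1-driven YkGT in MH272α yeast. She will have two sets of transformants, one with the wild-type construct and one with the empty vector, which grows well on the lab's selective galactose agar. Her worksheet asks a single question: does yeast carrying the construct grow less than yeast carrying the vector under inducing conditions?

The worksheet asks only about induced growth relative to the vector, so the ordinary galactose readout answers it. Trouble arises when someone asks whether inhibition needs catalysis, because galactose stops both YkGT and its NxN mutant and the difference shows on glucose. This demonstration makes no claim about catalysis.

1. Keep fresh transformants in selective glucose medium, so that induction begins on the test plate.
2. Set both suspensions to an A600 of 1.0 and dilute them in fivefold steps, so that the rows start with matching cell densities.
3. Spot 4 µL of each dilution on the usual selective plates, with construct and vector side by side to give them identical conditions.
4. Grow at 30 °C for three days, allowing up to five if the vector colonies are still small.
5. Compare the two galactose rows, since induced growth is the subject of the question.

If the construct row grows less than the vector row, write that the induced construct inhibits growth.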